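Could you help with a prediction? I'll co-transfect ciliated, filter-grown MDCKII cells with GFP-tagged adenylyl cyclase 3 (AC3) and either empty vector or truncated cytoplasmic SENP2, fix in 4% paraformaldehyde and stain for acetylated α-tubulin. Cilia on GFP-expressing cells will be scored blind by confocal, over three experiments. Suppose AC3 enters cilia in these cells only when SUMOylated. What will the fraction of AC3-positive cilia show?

The prediction depends on whether the protease can reach AC3 before it enters the cilium. SENP2 removes SUMO from modified proteins, and the full-length enzyme is concentrated at nuclear pores. A cytoplasmic truncation retaining the catalytic domain has access to the cytosolic regions of AC3 as it travels through the cell, so overexpression should deplete the SUMOylated form needed for entry.

One concern is that some AC3 could escape. Blocking entry need not empty a cilium that is already loaded, and GFP expression does not prove that a cell received SENP2. However, the two plasmids arrive together, so there is no pre-existing pool of tagged AC3, and the soluble protease should accumulate at least as quickly as a large membrane protein can fold and traffic. Co-transfected plasmids also usually enter the same cells. Escape would have to occur in most GFP-positive cells to hide the effect, whereas it is likely in only a minority.

A second concern is that SENP2 acts on many proteins and might disturb the cilia themselves. The cells are already ciliated, though, and cilia are identified independently by acetylated α-tubulin. With visible cilia on GFP-expressing cells as the denominator, modest cilium loss would reduce the number scored without itself making the remainder AC3-negative. The broad substrate range means that this experiment alone would not identify AC3 as the relevant SUMO target, but it does not change the predicted direction.

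The fraction of AC3-positive cilia should therefore fall markedly with truncated SENP2. With empty vector, most cilia on GFP-expressing cells should contain AC3. With SENP2, most should remain visible by tubulin staining but lack GFP enrichment, with AC3 left in the cell's other membranes. A small positive fraction will probably persist among cells expressing little or no protease.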